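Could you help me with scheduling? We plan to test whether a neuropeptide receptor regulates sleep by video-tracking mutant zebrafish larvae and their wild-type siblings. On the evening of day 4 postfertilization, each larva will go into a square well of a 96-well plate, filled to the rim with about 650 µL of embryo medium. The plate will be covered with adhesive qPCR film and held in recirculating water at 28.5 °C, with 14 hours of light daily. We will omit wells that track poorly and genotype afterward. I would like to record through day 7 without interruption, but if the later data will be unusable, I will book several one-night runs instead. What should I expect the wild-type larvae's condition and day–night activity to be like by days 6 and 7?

The main thing that could spoil your later days is oxygen, since a full, sealed well has no air reserve. Your 650 µL at about 0.24 nmol/µL holds 156 nmol. If a larva uses roughly 6 nmol an hour, that lasts 156/6 = 26 hours, so even a one-night run would draw heavily on it without resupply.

However, a film that stops evaporation does not necessarily stop oxygen. Thin polyolefin passes on the order of 1,500 mL per square metre per day per atmosphere. For an 8 mm square well, 1,500 × 0.000064 × 0.21 gives a ceiling of 0.02 mL daily, or about 900 nmol at 22,400 mL per mole, against a demand of 6 × 24 = 144 nmol. The plate's plastic adds some supply too. Polyester film is far less permeable, so it would risk hypoxic inactivity that looks like sleep and still tracks well.

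The other worries are smaller. Yolk reserves generally carry unfed larvae through day 7, although activity may ease. Little ammonia is in its toxic form near neutral pH, and the bath controls temperature. The seal prevents surface access, but most larvae have inflated their swim bladders by the evening of day 4.

I would book the continuous run. With a permeable film, I expect wild types on days 6 and 7 to be upright, responsive and clearly more active by day than by night, perhaps with lower daytime peaks by the end. I am moderately confident, because the oxygen figures are estimates and your film is unspecified.

Take two precautions: confirm that the film is polyolefin, and compare sealed wild types with open, topped-up wells through day 7 before committing your mutants. A progressive decline confined to sealed wells would mean dropping the seal rather than shortening the runs.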